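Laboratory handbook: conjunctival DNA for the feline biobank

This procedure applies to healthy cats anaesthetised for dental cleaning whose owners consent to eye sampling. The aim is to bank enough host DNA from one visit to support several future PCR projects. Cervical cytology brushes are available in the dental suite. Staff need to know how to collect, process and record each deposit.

These donors are anaesthetised cats with normal conjunctiva, exactly the circumstances in which a cervical brush yields far less DNA than the small flocked swab specified below. The swab's average advantage is five- to sixfold, even though the brush is stiffer.

1. Confirm that the eye is uninflamed, because the advantage may not extend to inflamed tissue.
2. Sample with a Copan FLOQSwab. This choice matters most, since using the brush can forfeit most of the deposit. Do not assume that other swabs perform equally well.
3. Keep strokes and contact time constant, so that collection is comparable between staff.
4. Store the swab dry at −20 °C to preserve it until processing.
5. Extract with the Maxwell 16 Buccal Swab LEV kit into 50 µL. Other protocols may change the relative yields.
6. Record an albumin qPCR cycle threshold for each extract. Donors span roughly seven cycles, so future users need individual values.

Stock the biobank's collection tray with flocked swabs and leave the brushes out of it.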